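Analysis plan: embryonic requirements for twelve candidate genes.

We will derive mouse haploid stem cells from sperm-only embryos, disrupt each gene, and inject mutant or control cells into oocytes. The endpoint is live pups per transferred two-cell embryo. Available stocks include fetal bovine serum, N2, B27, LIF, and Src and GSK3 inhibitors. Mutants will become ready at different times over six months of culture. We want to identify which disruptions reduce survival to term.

Derive every line with serum, then withdraw it after one or two passages while retaining a2i/LIF (1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF) throughout. On feeders, cultures will pass from DMEM with 15% serum into permanent serum-free N2B27. Omitting serum initially would leave outgrowths that cannot be passaged. Retaining it would let paternal H19 and IG-DMR methylation decay, so mutants finished later could appear lethal merely through longer culture. Birth rates will be compared only among mutant and control clones with high methylation at both regions by bisulfite sequencing.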